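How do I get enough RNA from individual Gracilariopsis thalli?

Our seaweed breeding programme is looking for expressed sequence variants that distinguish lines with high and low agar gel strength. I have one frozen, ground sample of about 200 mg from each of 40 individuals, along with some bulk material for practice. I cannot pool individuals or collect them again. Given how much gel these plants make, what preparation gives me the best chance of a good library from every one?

Best answer: The RNA in your final tube is whatever escapes RNases after thawing and then survives each transfer and purification step. In brown seaweeds, phenolics and alginate also obstruct recovery, which is probably why CTAB/LiCl works well for them. Agar reds such as yours have less of that interference. The long CTAB procedure therefore brings losses with little benefit, however much gel the plant makes.

Go with guanidine and silica. You can reasonably expect at least four times the RNA, and usually less degradation, without any special polysaccharide kit.

Give the frozen powder a one-minute vortex in 0.5 mL of 8 M guanidine hydrochloride/20 mM MES/20 mM EDTA. Pellet debris at 15,000 g for five minutes, unchilled. Add an equal volume of absolute ethanol to the recovered liquid. Pass this through the column, followed by 3 M sodium acetate (400 µL) and 70% ethanol (500 µL, twice), each for one minute at 8,000 g. Dry-spin for five minutes at 13,000 g, collect in 20 µL of water and digest residual DNA.

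Only a few agar species have been tested, so practise on three bulk aliquots and look for 28S/18S of 1.0 or better.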